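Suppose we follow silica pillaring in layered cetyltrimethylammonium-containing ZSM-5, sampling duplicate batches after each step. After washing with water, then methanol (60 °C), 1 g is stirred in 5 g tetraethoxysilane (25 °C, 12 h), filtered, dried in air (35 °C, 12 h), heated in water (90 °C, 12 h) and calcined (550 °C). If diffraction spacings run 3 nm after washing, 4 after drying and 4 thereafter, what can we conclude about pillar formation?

Your spacings tell you how far apart the layers are, but not what holds them there. Surfactant swollen with tetraethoxysilane, partly condensed oligomers and rigid silica could all give 4 nm. The calcined sample is the informative exception, because 550 °C removes the organics and unsupported layers should collapse or lose their stacking order.

It is tempting to assign intercalation to the loading step and pillar formation to the hot water, but hydrolysis may begin well before you intend it to. Complete conversion consumes a net two waters per silicon, so a rough 2–5% of residual water in your gram of solid could yield about 30–80 mg of silica. That is negligible against 5 g of reagent, but appreciable against the rough 100–300 mg that might end up as pillars, and the water sits just where the precursor enters. Methanol washing reduces this supply, but the filtered solid then spends 12 hours in air, with continuing access to moisture and with surface silanols and any residual basic sites to assist the reaction. Substantial condensation in your dried sample is therefore plausible. Equally, the unchanged spacing after hot water does not show that this step was idle, since cross-linking can strengthen a support without moving the layers.

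You can conclude that the layers expand by about 1 nm during loading or drying and that, if a clear basal reflection survives calcination, the final material is very likely silica-pillared. You cannot tell from these spacings when the pillars formed. To find out, calcine portions taken after washing and after drying, skipping the hot water, and compare their diffraction and nitrogen sorption with the full preparation. If only the washed portion collapses, the hot water is unnecessary for holding the layers apart. Since calcination itself drives condensation, you would also need silicon-29 NMR of the uncalcined samples, against the washed baseline, to establish whether a network already existed after drying.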